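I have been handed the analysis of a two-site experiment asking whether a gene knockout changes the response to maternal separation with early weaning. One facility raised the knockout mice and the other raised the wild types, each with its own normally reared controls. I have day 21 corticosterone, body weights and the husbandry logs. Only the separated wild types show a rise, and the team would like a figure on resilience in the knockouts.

A quick analysis could credit the gene with an effect of food. Incomplete recovery gel alone tends to lower weight and raise corticosterone, possibly through malnutrition, while moistened chow leaves both near normal. I will check each site's weaning diet and composition sheet, then plot hormone against weight by diet and sex. If only the wild types got gel, no correction factor can rescue the comparison. The diet evidence covers just one strain, so I will request both genotypes on the same diet at one site, with controls, before claiming resilience.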